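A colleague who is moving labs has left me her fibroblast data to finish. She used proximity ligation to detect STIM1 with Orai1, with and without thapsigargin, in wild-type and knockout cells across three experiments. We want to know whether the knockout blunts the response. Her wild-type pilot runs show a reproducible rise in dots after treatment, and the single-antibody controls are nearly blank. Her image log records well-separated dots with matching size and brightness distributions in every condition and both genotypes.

A rushed comparison of only the treated cells would confuse a different baseline with a different response. I need the change within each genotype.

Could counting itself mislead me? It can when clustering makes dots swell while their number stays level. Experience with STIM1 and Orai1 is mixed across labs, and the reasons are untested, so each system needs its own look at count, area and intensity. Her records already supply that check. The dots stay separate, their size and brightness hold steady everywhere, and count captures the response in the pilot. There is no enlargement for a count to miss, so I will use dots per cell.

I will define cell borders independently of the dots, remove background and apply one threshold to each experiment, based on the single-antibody controls and retaining untreated dots. Then I will count particles above the noise size in Fiji. For each experiment, I will subtract the untreated mean from the treated mean within each genotype, and compare those differences between knockout and wild type.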